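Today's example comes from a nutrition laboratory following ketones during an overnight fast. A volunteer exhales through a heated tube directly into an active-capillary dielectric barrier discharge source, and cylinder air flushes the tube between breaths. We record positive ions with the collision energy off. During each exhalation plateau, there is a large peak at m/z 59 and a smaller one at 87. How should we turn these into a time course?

Begin by asking what gas is in the source when the measurement is made. If it contains just a few ppm of water, the chief proton donor can be an ion at m/z 29, thought to be N₂H⁺. Nitrogen holds a proton weakly, with an affinity of 494 kJ/mol, so passing that proton to a ketone releases more than 300 kJ/mol. The ketone can fall apart, and some branched ones leave a fragment at 59.

But our signal comes from the exhalation plateau, when the source is filled with breath, and breath carries several percent water. The donors are therefore hydronium and its water clusters. They release around 150 kJ/mol at most with these ketones, leaving them largely intact. The cylinder air between breaths does not govern the plateau chemistry.

So we take the ordinary reading. We assign 59 to protonated acetone and, tentatively, 87 to a protonated pentanone. Average each plateau, subtract a blank of matching humidity, calibrate with equally humid standards, and plot concentration against fasting time.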